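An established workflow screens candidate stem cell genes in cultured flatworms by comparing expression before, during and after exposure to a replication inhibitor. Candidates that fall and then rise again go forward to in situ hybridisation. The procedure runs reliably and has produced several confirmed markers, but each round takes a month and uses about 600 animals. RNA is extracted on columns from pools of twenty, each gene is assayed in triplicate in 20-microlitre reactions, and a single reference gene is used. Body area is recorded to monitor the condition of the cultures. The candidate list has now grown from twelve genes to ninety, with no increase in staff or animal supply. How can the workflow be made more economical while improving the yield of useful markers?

I would stop running a depletion experiment for each batch of genes and make one shared set of samples to screen all ninety. Animals and culture time are the expensive parts, and each extraction can support many assays. Collect four independent pools before treatment, at depletion and after recovery, plus untreated pools matched to the later two times. At twenty per pool that takes 400 animals, or 200 if a pilot shows that ten give enough RNA. Fix spare animals at each stage for in situs, and check whether your archived RNA could do the job already.

At ninety genes, I would price 3-prime RNA sequencing first. Twenty libraries may cost about as much as the primers and qPCR, with less bench work, and they cover every future candidate too. This needs a decent transcriptome and someone to analyse it. Otherwise, use 5 to 10 microlitre reactions in duplicate on 384-well plates, with cDNA diluted five to tenfold. Test everything on untreated and depleted samples first, and assay recovery only for genes that fall. Keep all samples for a given gene on one plate.

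Spend a little of the saving on two or three validated reference genes, because depletion changes the cell mixture and a single reference can mislead. Include two confirmed markers and a differentiated tissue marker as benchmarks. Body area can stay as a quick health check on a subset, but an EdU stain tells you better whether depletion and recovery worked. Juvenile liver fluke, for example, can resume growing after prolonged, high-dose hydroxyurea while proliferation stays low. Your past successes suggest that your regimen allows recovery, but if EdU and the confirmed markers stay low in the shared set, keep the candidates that stay low with them, since requiring a rise would discard real stem cell genes.

To improve the yield, rank candidates by how closely they follow your confirmed markers, and consult any single-cell or irradiation data for your species or a relative. Falling and rising also selects general cell cycle genes and those of short-lived progeny, so move obvious replication genes down the list and favour early responders. Take the best fifteen to twenty to in situ, making probes directly from PCR templates with a T7 promoter, and confirm the promising ones by co-labelling with EdU or a known marker.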